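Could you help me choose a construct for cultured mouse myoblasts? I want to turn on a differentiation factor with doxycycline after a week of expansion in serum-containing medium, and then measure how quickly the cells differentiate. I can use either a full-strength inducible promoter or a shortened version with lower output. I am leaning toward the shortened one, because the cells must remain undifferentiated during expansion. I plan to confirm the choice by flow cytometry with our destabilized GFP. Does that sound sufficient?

Picking the weaker promoter and checking it with a short-lived reporter is common practice, but neither step establishes that your gene will be off. Induced strength need not predict basal activity, and rapid reporter turnover can make a real leak invisible.

Budding yeast provide a clear example. With single-copy reporters at URA3 in W303, the truncated GALL promoter is about 50-fold weaker than full-length GAL1 when induced, yet it leaks more in raffinose. Both are tight in glucose, so the test medium matters too. This does not tell us how your mammalian promoters rank, but it is a good reason to measure them as follows.

1. Put each promoter in front of the same fluorescent protein, without a degron. Integrate each at the same site, verify a single copy, and keep the doxycycline-responsive activator the same.
2. Grow the lines without inducer in your actual expansion medium, including the serum lot you will use, until fluorescence is steady.
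3. Grow reporter-free cells alongside them to measure autofluorescence.
4. Fully induce the full-strength line, while it is still growing, to provide a common reference. Include reporter-free cells in that medium too.
5. Using identical cytometer settings, calculate leak = (uninduced candidate − matching reporter-free cells)/(induced reference − matching reporter-free cells). Keep that denominator for both candidates, so that you compare how much protein each makes while off.
6. Confirm that the quieter candidate produces enough of the real factor on induction.

Because differentiation can be permanent, low fluorescence is not the final test. With the real construct, count differentiated cells at the end of expansion and in an uninduced dish on the last day, using parental cells to show the spontaneous level. If there is too much, try a shorter expansion first, and then a second control over the factor's activity.

Choose the promoter that leaks least in your expansion medium while inducing adequately, even if that is the stronger one.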